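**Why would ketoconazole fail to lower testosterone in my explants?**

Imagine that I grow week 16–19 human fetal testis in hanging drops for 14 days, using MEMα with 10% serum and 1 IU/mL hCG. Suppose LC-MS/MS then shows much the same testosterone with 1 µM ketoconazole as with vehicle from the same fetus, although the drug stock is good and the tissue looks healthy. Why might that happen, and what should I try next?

Supplementing every drop with hCG is the usual way to imitate conditions in vivo, but it can leave this model without clear suppression. With no added hCG, ketoconazole does lower testosterone in serum-fed explants, by around a third at your stage.

The evidence on hCG is thin, and the reason is not established. Stimulation might compensate for a partial enzyme block, or variable samples might merely give that impression. Results also differ between labs, so find out what happens in yours.

Use at least three fetuses, splitting each into replicated vehicle and ketoconazole groups both with and without hCG. Measure early and late medium separately, then compare how far testosterone falls as a percentage of each matched control. Don't choose by p-values.

If the drug does little in both media, try titrating it while watching for toxicity. If controls run down without hCG, try ending sooner or adding the minimum dose that supports them, and recheck suppression. If the fall is stronger without hCG and those controls go on secreting, take hCG out of your base medium.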